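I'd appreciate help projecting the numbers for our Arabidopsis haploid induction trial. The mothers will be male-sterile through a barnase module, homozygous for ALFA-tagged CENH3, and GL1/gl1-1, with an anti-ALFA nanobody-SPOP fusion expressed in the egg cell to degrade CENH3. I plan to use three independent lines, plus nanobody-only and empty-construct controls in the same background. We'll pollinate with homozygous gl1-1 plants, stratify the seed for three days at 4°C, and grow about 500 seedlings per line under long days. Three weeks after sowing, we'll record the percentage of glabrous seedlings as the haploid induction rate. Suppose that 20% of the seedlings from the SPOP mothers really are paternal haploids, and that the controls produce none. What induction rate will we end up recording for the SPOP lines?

It helps to follow an egg through this cross. Because the mother is GL1/gl1-1, meiosis gives it an equal chance of carrying either allele, and the sperm always brings gl1-1. If the CENH3-depleted maternal chromosomes are lost during the early divisions, the embryo keeps only paternal gl1-1 and becomes a glabrous haploid. If they are retained, half the embryos are GL1/gl1-1 and hairy, while half are gl1-1/gl1-1 and glabrous despite being ordinary diploids. Your trichome score cannot distinguish those diploids from haploids.

An embryo could also lose only the maternal chromosome carrying GL1, or part of it. Incomplete elimination does produce aneuploids and mosaics, but a false positive requires loss of that particular allele across the scored leaves in a seedling that survives three weeks. I would roughly expect a few percentage points at most, which is small beside the contribution from segregation.

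You will therefore record about 60%: the 20% that are haploid plus half of the remaining 80%. Among 500 seedlings, that means about 300 glabrous plants, of which only 100 are haploid. Both controls will read about 50% despite producing no haploids. The best fix is to use GL1/GL1 mothers, so that hairlessness requires loss of the maternal allele. If you must keep these lines, you can estimate the true rate as twice the excess over 50%, but this is noisy and will not identify individual haploids. For that, run flow cytometry on the glabrous seedlings.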